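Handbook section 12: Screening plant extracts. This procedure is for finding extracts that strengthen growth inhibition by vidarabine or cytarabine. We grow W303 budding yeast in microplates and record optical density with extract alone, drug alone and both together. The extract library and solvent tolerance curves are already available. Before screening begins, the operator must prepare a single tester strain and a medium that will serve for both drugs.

1. Integrate human adenosine kinase and deoxycytidine kinase, because adding the first phosphate is what chiefly limits these drugs in yeast. The familiar design of a transporter plus one kinase could leave vidarabine poorly activated and hide useful extracts.
2. Omit thiamine, adenine, uracil and leucine from defined medium, repairing the corresponding auxotrophies. Yeast's own uptake then suffices, so no transporter gene is needed.
3. Titrate both drugs before adding extracts, because agar doses may not carry over to liquid. Confirm activation by comparing Pol δ proofreading mutants with and without the kinases.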